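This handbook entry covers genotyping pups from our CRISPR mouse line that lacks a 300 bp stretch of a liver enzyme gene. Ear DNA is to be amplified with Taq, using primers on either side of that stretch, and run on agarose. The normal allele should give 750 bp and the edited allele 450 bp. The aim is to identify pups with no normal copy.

Wild-type-specific primers can amplify small indels at 1.5 mM MgCl₂. Screens relying on them need both lower magnesium and hotter annealing tested, as labs' results vary. Here both alleles are meant to amplify, and length distinguishes them.

1. Use standard master mix, because no primer has to reject a mismatch.
2. Include a heterozygote and water, to show that both products amplify and the reagents are clean.
3. Run a 1.5% gel, which easily resolves the 300 bp difference.
4. Record pups showing only the 450 bp band as homozygous mutants.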